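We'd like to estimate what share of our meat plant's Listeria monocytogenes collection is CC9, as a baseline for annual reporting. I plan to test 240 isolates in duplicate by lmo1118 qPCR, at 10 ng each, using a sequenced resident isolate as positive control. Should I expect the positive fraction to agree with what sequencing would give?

Your total depends on every member displaying one marker, and such totals fall short wherever members vary. Vesicle researchers know the pattern: for unexplained reasons, a marker that detects B cell vesicles under one culture condition can fail under another.

Even when a resident control amplifies, its near-identical relatives can lack lmo1118. Your fraction may therefore understate CC9, and both duplicates would agree on the error. Many collections lose almost nothing, while an affected clone can lose a tenth or more, so measure your own.

Count an isolate as non-CC9 only after a clear positive for another complex, using Ct cutoffs calibrated on your own known isolates. Confirm the species of those left unassigned and sequence them. With P marker positives, U unassigned isolates, and a fraction f of the sequenced unassigned ones proving to be CC9, report (P + Uf)/240 as your estimate.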